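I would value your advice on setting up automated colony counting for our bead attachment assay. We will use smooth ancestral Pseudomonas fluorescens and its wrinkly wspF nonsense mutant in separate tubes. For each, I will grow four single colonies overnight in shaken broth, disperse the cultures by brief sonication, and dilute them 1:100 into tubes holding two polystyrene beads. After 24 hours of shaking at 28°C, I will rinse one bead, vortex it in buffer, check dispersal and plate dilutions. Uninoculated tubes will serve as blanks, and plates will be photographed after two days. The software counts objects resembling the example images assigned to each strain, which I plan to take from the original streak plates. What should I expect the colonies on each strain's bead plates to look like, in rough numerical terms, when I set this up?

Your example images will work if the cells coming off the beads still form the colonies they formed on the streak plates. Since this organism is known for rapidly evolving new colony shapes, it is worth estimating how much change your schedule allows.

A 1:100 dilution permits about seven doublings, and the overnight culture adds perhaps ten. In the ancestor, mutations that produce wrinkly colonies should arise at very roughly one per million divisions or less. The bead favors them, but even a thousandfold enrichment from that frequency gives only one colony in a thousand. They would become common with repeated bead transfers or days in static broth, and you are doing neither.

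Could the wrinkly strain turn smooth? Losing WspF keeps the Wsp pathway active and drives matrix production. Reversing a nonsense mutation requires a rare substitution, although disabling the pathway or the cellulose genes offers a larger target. Cells that stop making matrix save its cost, so shaken broth could favor them. A calculation would depend on mutation rates and growth advantages that I would only be guessing, and what has been measured in this assay is the better guide. One overnight culture followed by a day with beads can leave about a fifth to two fifths of the mutant's colonies smooth. That figure comes from a narrow set of conditions, and suppression is only the probable explanation, but attachment evidently does not guarantee purity.

I would expect nearly all smooth colonies from the ancestor and, as a starting estimate, 60 to 80% wrinkly colonies from the mutant. The smooth remainder need not mean contamination. With one example type per strain, those colonies would be either ignored or mislabeled as wrinkly.

Give the software smooth and wrinkly examples of matching age for both strains, and have it tally them separately in every replicate. Score the dispersed overnight cultures in the same way to learn the starting mixture, and count the first few bead plates by eye before relying on the automated totals.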